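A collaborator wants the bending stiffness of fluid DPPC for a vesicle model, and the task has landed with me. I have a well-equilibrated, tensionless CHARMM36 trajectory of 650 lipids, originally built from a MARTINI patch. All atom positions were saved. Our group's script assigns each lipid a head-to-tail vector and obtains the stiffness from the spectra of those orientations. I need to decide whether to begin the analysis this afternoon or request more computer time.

The two leaflets of a bilayer undulate together only at wavevectors below a threshold set by the force field and composition. For DPPC, it is about 0.82 nm⁻¹ in CHARMM36 and 1.1 nm⁻¹ in MARTINI. That matters when the moduli come from correlating one leaflet's height with the other's, since a box borrowed from MARTINI can leave too few usable wavevectors. For that calculation I would want around 1,800 lipids.

Our script, though, works from lipid orientations. Tilt spectra remain usable at higher wavevectors, so that cutoff does not set my box size, and 650 lipids is a reasonable system for the purpose. I have no reason to rebuild it.

I will run the script as usual, check that the modulus holds steady across time blocks and sensible fitting ranges, and write down how we define the surface and tilt fields, since those choices affect the answer. The analysis can start this afternoon.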